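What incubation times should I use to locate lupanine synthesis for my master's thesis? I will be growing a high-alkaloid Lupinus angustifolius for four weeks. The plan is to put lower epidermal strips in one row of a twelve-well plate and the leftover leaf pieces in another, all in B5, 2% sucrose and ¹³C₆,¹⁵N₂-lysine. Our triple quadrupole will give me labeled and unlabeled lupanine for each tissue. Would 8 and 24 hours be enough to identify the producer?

Both times come after the point at which those strips will probably be depleted. Within six hours in that mixture, lower epidermis from a high-alkaloid cultivar of your species loses practically all its alkaloid. Finding little labeled lupanine would then say little about whether the epidermis makes it. Export, metabolism, cell death and simple washout are all candidates, and none is confirmed.

I would put the label in before taking the leaf apart. Your four-week-old plants are suitable. Cut whole leaves and place each petiole in a tube of water containing your tracer at 5 mM, topping up with the same solution so that feeding never stops. Set up matching tubes with unlabeled lysine.

Collect several leaves at each of 0, 6, 10, 18 and 24 hours. Only then remove the lower epidermis, and freeze it and the leftover tissue immediately in separate tubes. The upper epidermis stays with the leftovers, so avoid calling them pure mesophyll in your thesis.

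On the triple quadrupole, follow labeled lysine and both forms of lupanine. From roughly 10 hours, expect more labeled lupanine in the peel, and a greater labeled share of its total lupanine. Use the lysine values to assess whether the peel simply received more precursor. Downstream alkaloids will be only weakly labeled on this schedule.

Even a clear lead leaves room for rapid transport into the epidermis. Back it up with quantitative PCR of biosynthetic genes in freshly frozen fractions, and reserve leaves at 6 and 10 hours for mass spectrometry imaging.

Whole-leaf feeding does work for lupanine. Whether it beats strip feeding is unsettled, and a mesophyll-free strip that yields labeled product is valid evidence of independent synthesis. For a thesis that needs an interpretable answer, though, build the main experiment around whole leaves.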